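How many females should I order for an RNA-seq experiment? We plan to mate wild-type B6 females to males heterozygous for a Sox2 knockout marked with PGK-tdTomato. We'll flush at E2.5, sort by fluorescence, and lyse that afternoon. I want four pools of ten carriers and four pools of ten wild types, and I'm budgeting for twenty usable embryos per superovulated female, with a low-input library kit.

Best answer: Any calculation here assumes that inheriting a marker means showing it on sorting day, and your marker is embedded in a gene with its own start time. Inserted cassettes can stay quiet until their host becomes active. Nearby enhancers or chromatin are probably responsible, although that is untested.

Strong zygotic Sox2 expression comes after your collection. The visible fraction is transmission multiplied by detectability, so at E2.5 it is one half times nearly zero. You would find few red embryos, and your "wild-type" pools would be about half carriers. Ordering more females would fix neither problem.

PGK doesn't set one onset for every knock-in. A paternal copy shows from roughly eight cells at Pou5f1, but at Sox2 it waits for the blastocyst, so schedule from the particular host gene.

Move the sort provisionally to about E4.5. First follow a batch individually, with noncarriers alongside, and genotype them to confirm clean separation. Four females would then give the eighty embryos on paper, so order about six to cover culture losses and uneven splits, plus those for the pilot. Check that about half are red before pooling. If your question really concerns E2.5, lyse embryos singly and genotype each one instead.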